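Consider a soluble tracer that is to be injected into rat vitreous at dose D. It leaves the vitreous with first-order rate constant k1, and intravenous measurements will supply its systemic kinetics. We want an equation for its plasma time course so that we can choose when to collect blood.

Vitreal outflow is k1·D·exp(−k1·t). This is greatest immediately, so direct transfer with rapid clearance forces an early plasma peak. An initially empty transit pool B gives

dB/dt = k1·D·exp(−k1·t) − k2·B.

Blood now receives k2·B, which must build from zero, postponing the peak. This better describes THR-687 in rabbits and minipigs, which peaks around 12–24 hours against a direct prediction of two.

Results vary by lab and compound, so simulate both inputs and sample the tracer densely from the first hour through several vitreal half-lives. Keep direct transfer if it matches, and fit k2 if the peak is clearly later.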